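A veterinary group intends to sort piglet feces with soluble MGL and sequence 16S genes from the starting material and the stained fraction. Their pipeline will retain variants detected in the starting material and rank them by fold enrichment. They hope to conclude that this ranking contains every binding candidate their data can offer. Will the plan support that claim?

Enrichment equals sorted abundance divided by input abundance. Sequencing has a detection limit, so some sorted variants may lack a denominator, and the ranking cannot speak for them. In human fecal MGL sorts, recurring variants of this kind can match real binders. That is a risk to check in piglets before claiming completeness.

List those recurring across animals without scores, however contaminant-like they seem. Stain each matching species in pure culture, requiring blocking by GalNAc and separately by EGTA. Report successes as strains that bind as grown, leaving origin as a separate question.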